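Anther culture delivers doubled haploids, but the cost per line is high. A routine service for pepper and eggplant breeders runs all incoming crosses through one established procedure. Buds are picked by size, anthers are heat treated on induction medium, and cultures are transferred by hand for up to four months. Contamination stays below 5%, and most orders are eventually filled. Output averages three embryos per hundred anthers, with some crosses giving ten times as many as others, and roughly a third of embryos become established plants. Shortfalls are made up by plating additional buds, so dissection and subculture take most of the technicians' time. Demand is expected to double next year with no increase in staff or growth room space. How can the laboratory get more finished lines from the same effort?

I would start by saving more of the embryos already produced, and stop making up shortfalls by plating blindly. At present, a hundred anthers give about one plant. Raising establishment from a third to a half would give 50% more with no extra dissection, and a one-third gain in embryo yield would then complete the doubling. These are targets to test, in roughly this order.

- Find where embryos are lost. Collect them weekly onto hormone-free, half-strength MS with 2% sucrose, use vented vessels, and wean rooted plantlets gradually. Keep a cutting of each until its line is secure.
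- Pilot every cross with 200 to 300 anthers over several dates, scoring embryos and callus separately. Plate good responders only to the number needed, and cap, reprice or reroute poor ones, since they probably consume most of the labour.
- Calibrate bud size for each cross by staining microspores, and recheck every few weeks. Use young donors, remove fruit, and avoid heat stress and thrips.
- Cut unproductive transfers. Check the records for when useful embryos appear and discard cultures once about 90% have normally emerged, which also frees shelves.
- Give poor responders a second procedure. For pepper, try a two-layer shed-microspore medium with maltose and activated charcoal, or about 5 mg/l silver nitrate. Eggplant crosses that only callus on 2,4-D and kinetin may give direct embryos on auxin-free, half-strength MS with 15 g/l sucrose, 2 mg/l zeatin riboside and 7 g/l Gelrite. How widely this works is uncertain, so compare both media in the pilot and keep the usual one for good responders. Failing that, isolated eggplant microspores with regeneration from callus can pay, but need development time.
- Check ploidy early and double haploids promptly, for example with 0.5% colchicine in lanolin on axillary buds. An undoubled plant wastes all the preceding work.

To see which matters most, tabulate last year's anthers, embryos, plants, seed-bearing lines and approximate hours by cross. Then test one change at a time on split batches from a good, a middling and a poor cross, judging by finished lines per technician hour. Contamination is already low enough to leave alone.

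If the gains fall short, stagger orders across the year and ask breeders to prioritise crosses, or to select donors with markers first so that fewer lines are needed.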